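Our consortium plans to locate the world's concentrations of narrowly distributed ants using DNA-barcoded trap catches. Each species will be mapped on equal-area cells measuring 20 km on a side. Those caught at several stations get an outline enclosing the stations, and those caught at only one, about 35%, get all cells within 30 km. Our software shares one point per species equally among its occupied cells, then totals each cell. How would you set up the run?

The default run would hand you a rash of little hotspots around trap stations, which you could easily overread as centers of endemism. Sharing a point among cells is inverse-area weighting. An ant from one station puts about a seventh of its point into each cell, while one occupying 350 cells contributes a fiftieth as much. Some of the resulting peaks may only show where traps stood.

Replace 1/n, where n is the occupied cell count, with 1/(n + k). The starting constant for a global map is 60,000 km², and your cells cover 400 km² each, so enter k = 150. The fiftyfold contrast then becomes roughly threefold.

Total the new weights and select the highest 10% of land. Repeat with k = 0, 37.5 and 300, viewing each result against record density and known endemic areas. A very large k leaves you with little more than a species count. If intensive trapping around the peaks fails to catch those ants, keep k small or zero. If the peaks stand amid untrapped land, adopt a k that subdues them and leaves the known small centers visible.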